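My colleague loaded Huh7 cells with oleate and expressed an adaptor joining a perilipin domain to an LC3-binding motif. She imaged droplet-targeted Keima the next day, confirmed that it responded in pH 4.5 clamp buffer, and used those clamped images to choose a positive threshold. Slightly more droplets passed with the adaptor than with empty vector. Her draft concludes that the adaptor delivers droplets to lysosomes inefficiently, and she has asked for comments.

Count droplets enclosed by LAMP1 before calling this adaptor inefficient. Heavy lipid delivery can weaken lysosomal acidification, so an effective adaptor may suppress the very signal used to judge it. The clamp shows only that Keima responds when acid is supplied. Nearly all Keima is in its acidic form at pH 4.5, but only about half is at pH 6.5.

Collect live z-stacks with tagged LAMP1 and a neutral lipid dye in separate channels. Reset the threshold to the 99th percentile of I560/I440 in neutralized cells. Then, separately for each group, determine the passing fractions of enclosed, free and all droplets, called s, b and p. Report (p − b)/(s − b), or direct enclosure counts if s barely exceeds b. Replace empty vector with an equally expressed adaptor that cannot bind LC3, since the perilipin domain can increase storage.

The draft also needs an export test. Assay cellular and secreted triglyceride after about six hours without serum, and stain unpermeabilized cells for LAMP1. If secretion and surface staining rise, describe the images as showing only the droplets still resident.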